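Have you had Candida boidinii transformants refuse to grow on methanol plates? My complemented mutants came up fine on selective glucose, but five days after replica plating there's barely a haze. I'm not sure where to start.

Five days should be enough for C. boidinii, so I'd suspect the plates first, then incomplete complementation. Growth on selective glucose only confirms the marker.

Streak wild type, the uncomplemented mutant and six to eight transformants on fresh YNB with 0.5% methanol, added after the agar cools to about 50°C. Include any required supplements and a glucose control plate. Incubate inverted at 28°C in a closed box, adding 100 µL methanol to the lid daily, since it evaporates readily.

If everything but the mutant grows, blame the old plates or a thin replica. If wild type fails, check the medium, including biotin and thiamine. If only wild type grows, check the whole cassette by PCR and sequencing, then screen more clones or rebuild with the native promoter. The promoter matters particularly if your gene is the methanol-induced activator MPP1, since one TDH3 (GAP)-driven copy can supply too little for growth on methanol.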